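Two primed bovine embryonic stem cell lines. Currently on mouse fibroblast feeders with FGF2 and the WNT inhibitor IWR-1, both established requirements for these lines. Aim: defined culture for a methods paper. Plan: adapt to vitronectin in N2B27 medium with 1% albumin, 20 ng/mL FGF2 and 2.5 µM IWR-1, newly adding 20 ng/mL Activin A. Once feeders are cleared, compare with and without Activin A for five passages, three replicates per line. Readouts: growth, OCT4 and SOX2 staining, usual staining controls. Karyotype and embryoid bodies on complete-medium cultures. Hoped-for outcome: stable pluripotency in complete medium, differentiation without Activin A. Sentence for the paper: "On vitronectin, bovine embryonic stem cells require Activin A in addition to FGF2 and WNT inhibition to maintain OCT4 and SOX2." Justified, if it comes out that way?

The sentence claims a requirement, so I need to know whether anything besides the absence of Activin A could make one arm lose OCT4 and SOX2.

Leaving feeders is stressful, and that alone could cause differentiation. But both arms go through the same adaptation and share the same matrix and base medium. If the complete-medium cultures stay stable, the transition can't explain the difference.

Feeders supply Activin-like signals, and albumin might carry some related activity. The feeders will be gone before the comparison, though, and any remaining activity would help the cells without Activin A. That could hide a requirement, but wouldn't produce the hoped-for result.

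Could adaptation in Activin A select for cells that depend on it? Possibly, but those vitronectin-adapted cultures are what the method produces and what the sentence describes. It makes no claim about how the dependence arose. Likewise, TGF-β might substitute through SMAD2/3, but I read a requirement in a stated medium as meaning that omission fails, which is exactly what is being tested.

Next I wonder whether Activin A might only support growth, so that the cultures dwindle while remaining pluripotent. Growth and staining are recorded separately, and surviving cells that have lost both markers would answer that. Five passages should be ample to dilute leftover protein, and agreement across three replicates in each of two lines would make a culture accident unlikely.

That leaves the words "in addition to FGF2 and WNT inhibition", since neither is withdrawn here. Those requirements were established on feeders, while my sentence asserts them on vitronectin. I need to ask whether the reason for each survives the move. An inhibitor is needed only while there is something to inhibit, and fibroblasts can secrete WNT ligands. If IWR-1 mainly counters their signal, clearing the feeders could remove its job. If the stem cells make enough WNT themselves, it would remain necessary. Both planned arms contain it, so they would look the same either way.

I can't settle that by argument. I have only limited experimental findings to go on: some bovine lines keep OCT4 and SOX2 for several passages without IWR-1 on vitronectin with FGF2 and Activin A. Results differ between laboratories, though, and feeder-derived WNT is only a suggested explanation, so my lines need their own test.

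I'll add an arm lacking only IWR-1, with three replicates per line over the same five passages, and compare growth and staining with complete medium. Unless that arm loses the markers, I can't call the inhibitor required. FGF2 can simply be described as present. The original comparison would justify only: "On vitronectin, in medium containing FGF2 and IWR-1, both lines required Activin A to maintain OCT4 and SOX2."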